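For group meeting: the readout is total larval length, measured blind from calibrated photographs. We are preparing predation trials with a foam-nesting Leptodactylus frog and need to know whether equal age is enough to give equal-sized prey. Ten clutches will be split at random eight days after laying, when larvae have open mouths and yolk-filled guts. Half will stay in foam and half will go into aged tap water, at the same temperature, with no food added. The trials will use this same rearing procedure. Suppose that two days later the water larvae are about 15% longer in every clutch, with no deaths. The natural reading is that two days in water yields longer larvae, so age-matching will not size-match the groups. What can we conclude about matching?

For equal age to fail as a way of matching size, the length difference must be real, must result from the rearing treatment, and must apply to the larvae used as prey.

Random splitting within clutches balances parentage, age and starting size. Temperature is shared, and the absence of deaths excludes selective loss of small larvae. Blind measurement from calibrated photographs guards against observer and scale errors. Variation in posture could add noise, but a 15% shortfall would require conspicuous bending, and length traced along the body allows for that. If the treatments were equivalent, the chance of all ten clutches differing in the same direction would be about one in 500.

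The least certain step is treating greater length as growth, since no food was added. Yolk can fuel elongation, however, and larvae in water may use it faster while those in foam are held back. Water uptake could also contribute, so the longer larvae need not contain more dry matter. This would matter for a claim about biomass, but the claim here concerns length, and a predator encounters the whole larva however that length was acquired.

The remaining issue is whether the result carries over to the trials. They use the same rearing procedure, so the same difference is expected when the larvae are offered. Foam larvae might catch up after entering water, but later convergence would not make the groups equal at the start.

The natural reading therefore holds. Given the supposed result, two days in water yields larvae about 15% longer than their siblings in foam, and age-matching under this procedure will not provide prey of equal length.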